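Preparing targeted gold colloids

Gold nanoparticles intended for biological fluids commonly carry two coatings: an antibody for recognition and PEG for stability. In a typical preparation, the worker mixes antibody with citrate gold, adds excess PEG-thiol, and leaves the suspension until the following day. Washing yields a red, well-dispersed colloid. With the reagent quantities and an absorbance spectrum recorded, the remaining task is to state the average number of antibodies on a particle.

The telling detail is the long exposure to excess thiol while the antibody has no dedicated anchor. Thiols bind gold strongly and probably dislodge adsorbed protein. The washed colloid may therefore look excellent while carrying no detectable antibody, although the protein was applied first and never saturated the surface. The remedy is a sulfur-terminated PEG linker, which preserves approximately half of the antibody supplied.

Begin by modifying the protein with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline at pH 8.6. Use a linker-to-protein ratio of 2.5:1 for IgG or 20:1 for a single-domain antibody, and allow it to react overnight. Next, give the product two hours with bare gold. For 25 nm particles, about 10 IgGs or 50 single-domain antibodies apiece is a suitable start, adjusted to remain below the onset of aggregation. Backfill overnight with excess 5 kDa methoxy-PEG-thiol and wash by centrifugation. Keep each incubation at 4 °C.

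Determine the recovered particle concentration from absorbance at 450 nm, where the extinction coefficient for this size is about 1.1 × 10⁹ M⁻¹ cm⁻¹. When choosing a gel sample, allow for roughly 1.2 µg of linked IgG per 10¹² particles. Detach the coating with DTT, heat for 15 minutes at 95 °C in SDS, and sediment the gold. Analyze the liquid by SDS-PAGE with fluorescent staining, including native and PEGylated standards because their bands differ. Convert protein mass to moles and divide by moles of particles. Where no band appears, the faintest visible standard supplies an upper bound.

Findings on this loss are not uniform. It may not occur with brief or dilute thiol treatment, and the warning does not concern thiol-free blocking. Test your own system with an identically processed, unmodified antibody, sampling supernatants before and after backfilling. Measure every batch, and verify targeting on cells against particles bearing PEG alone.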